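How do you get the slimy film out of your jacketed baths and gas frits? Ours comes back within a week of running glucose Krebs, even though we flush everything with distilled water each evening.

That is almost certainly biofilm, which water alone will not remove.

1. Dismantle the baths and scrub with warm laboratory detergent, then rinse.
2. Soak glassware and frits in fresh 1:10 household bleach for 30 minutes, drawing it through the pores. Keep metal electrodes out.
3. Rinse thoroughly. If frits still bubble poorly, dissolve mineral deposits with 0.1 M HCl and rinse again. Never let acid meet bleach, because that releases chlorine.
4. Replace the tubing and disinfect the reservoirs and distilled water carboy, which can reseed everything.

To keep it away, add glucose only on the day of use. Each evening, flush with water, then 70% ethanol with the oxygen off, and leave everything drained and dry. Rinse before use and repeat the bleach weekly.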